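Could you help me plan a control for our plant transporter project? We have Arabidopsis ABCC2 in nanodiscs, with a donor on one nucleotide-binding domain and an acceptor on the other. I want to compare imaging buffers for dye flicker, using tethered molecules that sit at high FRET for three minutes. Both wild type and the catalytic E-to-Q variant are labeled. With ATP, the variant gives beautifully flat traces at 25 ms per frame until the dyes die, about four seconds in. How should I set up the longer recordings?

First find out how long your variant stays closed, or you may score real openings as flicker. Four-second traces make even cycling molecules look locked. The mutation suppresses hydrolysis, but closure can still reverse. It gives TmrAB closures lasting tens of minutes, while leaving bovine MRP1 at its usual half minute or so. Vanadate is the alternative, although some transporters remain largely open in it. There is little evidence for ranking the two, so try both.

1. Set up the variant, wild type with 1 mM orthovanadate, and wild type alone. Give each 5 mM Mg-ATP and saturating substrate. Vanadate belongs with wild type because it traps ADP after hydrolysis.

2. Preincubate through many turnovers. Ten to twenty minutes is only a guess, so image fresh fields until the high-FRET fraction levels off. Keep all ligands in the chamber.

3. Switch to about 300 ms frames and reduce the laser power until traces comfortably outlast untrapped closures. Three minutes may require cutting exposure further, and slow frames can hide brief openings.

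4. Count molecules that never close during long recordings with ATP. Report that fraction and leave them out of the kinetics.

5. Measure closed occupancy and closed dwell times in all three samples. This comparison matters most, since a protein that recloses quickly can have high occupancy despite opening often.

6. Obtain k_bleach from irreversible signal loss only. In an opening, the donor rises, the acceptor falls, and both later recover. For dwells ending by either route, use 1/τ_closed = 1/τ_observed − k_bleach.

7. Accept a trap only if it clearly outlasts wild type alone. For half the molecules to remain closed for three minutes, τ_closed must exceed 180/ln 2, about 260 seconds.

If neither qualifies, compare your buffers within closed segments, censoring each segment when the transporter opens.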